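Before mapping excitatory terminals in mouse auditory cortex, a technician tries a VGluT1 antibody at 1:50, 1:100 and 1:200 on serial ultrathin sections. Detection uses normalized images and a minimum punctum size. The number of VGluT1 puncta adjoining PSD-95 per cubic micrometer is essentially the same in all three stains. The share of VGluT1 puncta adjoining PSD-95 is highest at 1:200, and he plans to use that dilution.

**1. When can choosing the highest synaptic share give a poor dilution?**

It can do so when dilution removes synaptic and nonsynaptic puncta together. For a validated antibody analyzed with normalization and size filtering, the share may hardly change over a hundredfold range while most synapses go undetected. A chance bump at the dilute end can then favor an insensitive stain. The sign of this is a falling number of detected synapses per volume.

**2. Is that happening here?**

No, it is not. Paired puncta are as numerous per cubic micrometer at 1:200 as at 1:50, so dilution has cost him no measurable sensitivity. Since the share equals paired puncta divided by all VGluT1 puncta, a higher share at equal density simply means fewer unpaired puncta.

**3. What should he do next?**

He should use 1:200 as planned and keep his detection settings unchanged. Even if its advantage in share is partly noise, it finds as many synapses with the least antibody. His choice is sound within the range he tested.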